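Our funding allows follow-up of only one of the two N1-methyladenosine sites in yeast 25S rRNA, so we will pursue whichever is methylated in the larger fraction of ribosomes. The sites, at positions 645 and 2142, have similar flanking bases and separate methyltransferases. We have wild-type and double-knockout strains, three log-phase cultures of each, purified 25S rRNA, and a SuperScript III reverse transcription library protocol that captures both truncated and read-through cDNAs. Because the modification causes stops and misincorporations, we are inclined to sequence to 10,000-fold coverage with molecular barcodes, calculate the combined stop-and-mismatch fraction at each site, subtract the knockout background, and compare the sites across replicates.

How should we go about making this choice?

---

The stop-and-mismatch fraction at each site reflects both how many ribosomes are methylated and how often a methylated template leaves a detectable mark. Counting noise is minor, since 10,000 independent molecules give a standard error of at most half a percentage point, and three cultures will reveal biological variation.

The sites also sit among different structures and neighboring modifications, which can stop the enzyme by themselves. Those features should largely persist in the double knockout, so subtraction handles them reasonably well. However, the knockout only defines the signal at zero methylation. Nothing defines the signal at full methylation for either site.

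That gap matters because SuperScript III sometimes reads through N1-methyladenosine and inserts the correct base, making a modified molecule look unmodified. Similar flanking bases make the rates more alike without guaranteeing equality, and the truncated cDNAs from the two sites may be recovered differently relative to their read-through partners. For illustration, a site that is 95% methylated and detected with 75% efficiency reads 71%, while one that is 80% methylated and detected with 95% efficiency reads 76%. The ranking reverses, and every replicate repeats the error. Since many rRNA modifications are nearly complete, the true difference could easily be smaller than this bias.

Digestion to nucleosides would remove the dependence on context, because both sites then yield the same molecule with the same detector response. The sites only need to be physically separated first.

Sequencing alone therefore carries a substantial risk of choosing the wrong site, although a reversal is far from certain. Isolate a fragment around each position by oligonucleotide protection and nuclease digestion, then measure N1-methyladenosine per fragment by calibrated nucleoside mass spectrometry, using the unmodified nucleosides to count fragments. Process knockout RNA alongside as the blank, and avoid hot alkaline conditions, which convert the modification to N6-methyladenosine. Pursue the site that is consistently higher across the three cultures, treating a difference within replicate scatter as a tie.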